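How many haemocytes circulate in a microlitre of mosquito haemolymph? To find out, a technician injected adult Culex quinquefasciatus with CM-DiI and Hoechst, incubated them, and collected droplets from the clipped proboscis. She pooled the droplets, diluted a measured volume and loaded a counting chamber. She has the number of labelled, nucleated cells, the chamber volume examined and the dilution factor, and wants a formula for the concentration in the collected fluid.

Chamber counts arise from cells suspended in a known volume. Fluid with concentration c, diluted d-fold, supplies on average cV/d cells to volume V.

CM-DiI counts fall short when dissected flight muscle takes up dye and outshines neighbouring haemocytes, so cells attached near the thorax are best counted in intact animals. Here the fluid came from the proboscis, and no flight muscle lies in the viewing field.

The ordinary calculation therefore holds. For n cells counted in V microlitres, c = nd/V cells per microlitre of collected fluid.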